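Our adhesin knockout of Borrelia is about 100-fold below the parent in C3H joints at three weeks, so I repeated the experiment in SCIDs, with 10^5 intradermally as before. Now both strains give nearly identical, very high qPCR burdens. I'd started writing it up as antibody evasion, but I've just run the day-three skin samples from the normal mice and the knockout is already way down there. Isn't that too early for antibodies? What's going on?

Yes, day three is too early for an induced antibody response to explain it. My best bet is that the knockout has trouble establishing in skin, and your dose hides this in SCIDs, where even a poor colonizer can catch up. Equal, very high counts probably mean that both strains have plateaued, so report only that you detected no difference at 10^5, and hold off on claiming antibody evasion.

There are three explanations worth considering, in this order:

- The adhesin is needed for early retention or survival, through attachment or resistance to innate defenses. The knockout should then be down at day three in SCIDs too.
- Natural IgM kills the knockout early. This is present before infection and absent from SCIDs, so they should show rescue at day three, which naive wild-type serum should reverse.
- The clone has a second defect, usually plasmid loss. Losing lp28-1, which carries vlsE, gives clearance in normal mice but persistence in SCIDs. It wouldn't readily explain day three, but could contribute to the joint result. If a relevant plasmid is missing, use another clone.

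Check the plasmid profiles first, since that takes only a day. Then pilot both strains in C3H-background SCIDs at 10^3, 10^4 and 10^5, about five per group, as even 10^4 can hide a defect. Look for a dose at which the parent infects reliably and the strains separate.

Confirm at that dose with parent, knockout and complemented strain in C3H and SCID mice side by side, with about ten per group and inocula matched for count, motility and growth phase. Sample the injection site at day three, distant skin and joints at days seven to ten, and joints at three weeks. Mark the site and use a fixed punch size, since burden varies steeply with distance. Culture some tissue too, because qPCR also detects dead organisms. Report every dose.

If that is ambiguous, titrate from 10^2 to 10^5 in both hosts. Lower burdens or a raised ID50 in SCIDs would establish a defect independent of adaptive immunity. Antibodies could still widen the gap later, which you could test by comparing the log10 gap between hosts at the same dose, or giving SCIDs immune serum before burdens plateau.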